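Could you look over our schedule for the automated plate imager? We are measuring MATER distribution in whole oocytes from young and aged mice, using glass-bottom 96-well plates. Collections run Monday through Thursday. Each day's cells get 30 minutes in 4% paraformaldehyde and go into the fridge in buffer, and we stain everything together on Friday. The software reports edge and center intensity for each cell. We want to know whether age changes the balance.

Stain each collection on its own day, directly after fixation and permeabilization, using a one-hour primary at room temperature. Include both ages every time. In paraformaldehyde-fixed oocytes, even one night of storage can give MATER an artificial bright edge, which your software would score as biology. Lengthening the antibody incubation to reach the center produces the same ring. This is thinly documented and not every lab sees it, so pilot immediate against next-day staining on one collection. An edge-to-center ratio that grows with storage tells you the artifact affects your plates.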